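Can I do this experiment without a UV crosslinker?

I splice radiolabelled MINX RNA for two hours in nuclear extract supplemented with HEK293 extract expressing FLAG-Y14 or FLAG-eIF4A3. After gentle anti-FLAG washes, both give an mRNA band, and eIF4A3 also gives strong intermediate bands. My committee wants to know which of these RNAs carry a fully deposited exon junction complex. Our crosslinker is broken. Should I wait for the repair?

You can go ahead now. Immunoprecipitate half of each reaction as before, and half with 1% Empigen BB added to the binding buffer and all washes. People often expect only direct or crosslinked RNA contacts to survive this, but the closed eIF4A3–MAGOH–Y14 clamp resists it unaided. Your spliced mRNA should therefore come down even with Y14, which binds indirectly.

Your gentle washes cannot settle the question, since they also preserve eIF4A3 that is merely attached to splicing machinery. Empigen strips that away. Count bands remaining above a tag-only control as deposited, including intermediates.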